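A fly anatomist would naturally assume that a branching pattern seen in many brains is real. But I've been reading that the genetic driver used to label a neuron can apparently truncate it, possibly by being toxic. More brains from that line just repeat the error, and only an independent view reveals it. My takeaway is that replication cannot remove a disturbance built into the method.

Now for next month's schedule.

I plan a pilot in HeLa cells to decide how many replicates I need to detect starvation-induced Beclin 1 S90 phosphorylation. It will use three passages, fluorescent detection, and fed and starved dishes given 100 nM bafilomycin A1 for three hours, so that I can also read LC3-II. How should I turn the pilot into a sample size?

Every replicate would share a treatment capable of changing the quantity I'm estimating. Bafilomycin is my driver line, and extra passages are my extra brains. I couldn't guess the direction from flies, but this exposure is known to raise phospho-S90 in fed cells, probably through reactive oxygen species. My starvation effect could look too small, and I'd budget weeks of blots to estimate the wrong number precisely.

Fortunately, I need no second detection method, just two more dishes per passage. I'll add fed and starved cells without the drug, normalize phospho-S90 to total Beclin 1, and calculate the starved-to-fed ratio from those alone. The spread of its logarithm across passages, with the smallest effect I care about, will set my sample size. The bafilomycin dishes will serve for flux.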